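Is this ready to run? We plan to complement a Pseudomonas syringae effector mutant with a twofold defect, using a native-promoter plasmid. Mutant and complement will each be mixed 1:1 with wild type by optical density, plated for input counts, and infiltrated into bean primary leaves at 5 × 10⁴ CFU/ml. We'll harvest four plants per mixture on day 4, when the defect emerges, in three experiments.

Inexact mixing is the usual objection, but your input counts correct for it. What concerns me is that the recovery gets only as much time as the damage needs to show. Under such a cutoff, late successes are counted as failures. Mouse stem-cell models of the blood-brain barrier likewise seem leaky on the two-day schedule of human models, although they seal after an unexplained wait of about a week.

Your complemented strain could be the latecomer, leaving you doubting the right gene. Plasmid rescue in bean can be missing on day 4, patchy on day 7 and seemingly complete on day 14, though the evidence covers few effectors.

Before starting, triple your plants and sample both mixtures on all three days. Specify day 14, well into the plateau, as your primary endpoint. Then ask whether the complement's index exceeds the mutant's and approaches 1, while the mutant's stays below 1.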